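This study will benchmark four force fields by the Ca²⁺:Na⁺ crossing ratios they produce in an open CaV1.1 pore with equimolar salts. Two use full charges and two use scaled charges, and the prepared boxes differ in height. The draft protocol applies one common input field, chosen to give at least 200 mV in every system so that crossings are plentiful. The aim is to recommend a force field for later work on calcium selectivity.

The primary comparison will instead be made at 100 mV effective. In charge-scaled CaV1, a calcium preference of tens to one at that voltage disappears by 200 mV, conceivably through weakened calcium block. The draft could therefore penalize a force field that describes a selective pore.

Each input field will be set to 100 mV divided by the product of box height and charge-scaling factor, taking that factor as one for full charges. A common input field would confound force field with voltage.

Each system will receive tens of microseconds of sampling initially. Ratios will carry 95% confidence intervals, and runs will be extended where sparse sodium counts prevent a ranking. Because thresholds may differ among force fields, a faster setting will be admitted only where it reproduces the corresponding 100 mV ratio within narrow intervals.

Closeness to the physiological ratio will not serve as a direct score, since some selectivity may be lost even at 100 mV. The recommendation will rest on the matched 100 mV results, with unresolved differences treated as ties.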